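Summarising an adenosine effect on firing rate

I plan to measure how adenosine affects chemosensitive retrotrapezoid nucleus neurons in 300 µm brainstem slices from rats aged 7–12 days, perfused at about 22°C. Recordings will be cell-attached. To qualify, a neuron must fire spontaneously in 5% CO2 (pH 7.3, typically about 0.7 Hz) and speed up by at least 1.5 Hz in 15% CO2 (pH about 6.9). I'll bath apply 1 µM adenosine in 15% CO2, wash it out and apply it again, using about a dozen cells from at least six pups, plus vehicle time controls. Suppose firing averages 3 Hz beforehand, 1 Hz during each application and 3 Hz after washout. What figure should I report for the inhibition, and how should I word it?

Let's follow the adenosine first. It leaves the reservoir at 1 µM and diffuses into the slice, where some is taken up, phosphorylated or deaminated, and the rest joins whatever the tissue releases itself. The concentration at the receptor may therefore differ appreciably from that in the bath. That would matter for a potency estimate, but we only need to say "bath-applied 1 µM".

Next we follow the spikes. Could they disappear through rundown, a failing seal or adaptation to high CO2? Any of these would have to remove two-thirds of the firing, reverse on washout and recur with the second application. That is very unlikely, and our vehicle controls will measure any smaller drift.

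Finally, the spikes become a percentage, and we have to choose a denominator. We lose 2 Hz out of 3, which is 67%. If we first subtracted the 0.7 Hz seen in 5% CO2, we would get 2 out of 2.3, or about 87%, and might call it inhibition of the CO2 response. But that assumes adenosine leaves basal firing untouched, which we haven't measured. If it silenced basal firing, the CO2 response would still be 1 Hz, a reduction of only about 57%. That claim would need adenosine tested in 5% CO2 as well.

So we report about 67%, with the absolute rates: "In chemosensitive retrotrapezoid nucleus neurons in neonatal rat slices at 22°C, bath-applied adenosine (1 µM) reversibly and repeatably reduced firing in 15% CO2 from 3 to 1 Hz, an inhibition of about 67%." For the final figure, we average the two applications within each cell, calculate each cell's percentage against its own pre-drug rate, and give the mean and confidence interval with the numbers of cells and pups.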